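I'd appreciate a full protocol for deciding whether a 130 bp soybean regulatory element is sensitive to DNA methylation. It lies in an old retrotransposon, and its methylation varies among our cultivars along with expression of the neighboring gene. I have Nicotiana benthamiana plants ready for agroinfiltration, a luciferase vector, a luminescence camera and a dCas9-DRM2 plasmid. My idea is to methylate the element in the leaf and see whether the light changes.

Build the experiment around removing methylation as well as adding it. An infiltrated reporter can behave as though the leaf has already methylated it, and DRM2 alone may then miss a real response entirely.

1. Clone the element upstream of a minimal promoter and luciferase, as it may produce no light unaided.

2. Obtain dCas9 fused to the human TET1 catalytic domain, a dead TET1 fusion and dCas9 without a fusion. Use active and dead DRM2 as the complementary test, since the element might remain unmethylated.

3. Choose guides at the center and both ends. Combine each separately with every protein, and do likewise with a scrambled guide. Editing appears to have a short reach, so only one position may work.

4. Set up two reporters that should not react, one with just the minimal promoter and one with a known methylation-independent element.

5. Place compared treatments on the same leaf and replicate across plants. Work out R = (targeting/scrambled with active TET1) ÷ (targeting/scrambled with dead TET1), and test whether log R differs from zero.

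6. Conclude that methylation supports activity if R is below one, or represses it if R is above one. Swap these readings for DRM2. Suspect a binding artifact if dead enzyme or dCas9 alone causes a comparable change.

7. Bisulfite sequence the reporter under scrambled and targeting guides. High starting methylation makes TET1 the informative test, while low starting methylation favors DRM2. A flat signal counts only when methylation has changed.

8. Should the leaf prove saturated, integrate the element ahead of an aureobasidin A resistance gene in Saccharomyces cerevisiae, which lacks DNA methylation. Express dCas9-MQ1(Q147L), compare targeting and scrambled growth over at least eight colonies, and confirm that methylation inhibitors reverse the effect. Yeast has no plant regulators, so a negative there leaves the plant question open.

This advice rests on narrow evidence, with host methylation inferred and no general effect size known. Step 7 tells you whether it applies to your element.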